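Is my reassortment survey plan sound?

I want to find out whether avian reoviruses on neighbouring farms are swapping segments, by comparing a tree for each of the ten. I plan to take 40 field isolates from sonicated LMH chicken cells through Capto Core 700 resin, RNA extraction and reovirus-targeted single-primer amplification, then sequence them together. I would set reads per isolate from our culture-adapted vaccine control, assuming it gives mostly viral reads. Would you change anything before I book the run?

Yes, change the preparation and the pooling. Your trees need every segment from each isolate, and a missing segment could be the very one that was exchanged.

Chicken nucleic acid gets through that resin, and field isolates can end up with just a few percent viral reads despite amplification. An adapted control can do far better and conceal the shortfall, though that is known from only one vaccine strain.

Before reverse transcription, hybridize DNA probes to chicken ribosomal and mitochondrial RNA, digest with RNase H and then DNase I, and clean up with 2.2X beads. Keep the last two steps, because they may provide some of the benefit. With lysates like yours, viral reads usually then exceed half, for about USD 2 a sample.

Set the pool from a pilot of your own isolates, trying 200× mean depth to aim for 30× on each segment. Isolates that are not plaque-purified can still assemble incompletely. Filter host reads, assemble de novo, and admit an isolate to the reassortment analysis only when it has ten segments totalling about 23.5 kb.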